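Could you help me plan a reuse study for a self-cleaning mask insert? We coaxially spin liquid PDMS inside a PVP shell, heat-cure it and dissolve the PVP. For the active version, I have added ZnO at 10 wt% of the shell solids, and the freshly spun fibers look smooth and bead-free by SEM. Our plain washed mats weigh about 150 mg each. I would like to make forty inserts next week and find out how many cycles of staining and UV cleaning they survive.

Change when you add the ZnO before making forty inserts. With particles in the shell, the mat can become a nearly airtight film after curing and washing, and your reuse study would describe something nobody can breathe through. Your images cannot exclude this, because PVP holds the fiber shape whatever the state of the core. ZnO touching liquid silicone may hinder curing or encourage the layers to mix, although neither explanation is proven. Fusion can occur even when only about 1 wt% ZnO remains. Cure and wash a piece of your existing mat to check.

Prepare the inserts this way.

1. Spin with a particle-free shell onto mesh at 100 °C, and cure at that temperature for 24 hours. Make several extra mats as controls, since plain mats vary considerably in airflow.
2. Remove the PVP with three ethanol rinses.
3. Immerse each supported mat in 0.1–0.35 mg/mL ZnO in isopropanol, supplying 4–14% of the membrane mass. The volume is the ZnO mass divided by the concentration. For 150 mg mats at 0.3 mg/mL, pilot doses of 6, 15 and 21 mg need 20, 50 and 70 mL.
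4. Graft under 365 nm light at 5 mW/cm² for two hours, then rinse and dry.
5. Image the finished mats for fusion and measure airflow at 100 Pa. Aim for the commercial mask range of roughly 80–180 L/(m²·s).
6. Among those that pass, choose the lowest loading that clears stain adequately against a UV-exposed plain control. The lightest loading may add no activity, while the heaviest may give less consistent airflow.
7. Measure filtration separately. Alcohol removes electrostatic charge, and one layer may let through about a third of submicron particles.

Then start cycling, repeating the airflow and filtration measurements along with stain removal. Cleaning performance alone cannot qualify an insert, because a sealed film can bleach stains well.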